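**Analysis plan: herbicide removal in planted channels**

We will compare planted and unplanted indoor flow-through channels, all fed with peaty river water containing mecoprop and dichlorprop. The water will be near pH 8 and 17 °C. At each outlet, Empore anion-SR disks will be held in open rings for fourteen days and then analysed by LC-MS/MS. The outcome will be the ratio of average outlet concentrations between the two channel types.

Open rings would leave the disks bare for fourteen days, about twice the time after which they can begin to lose integrity in river water. Support for this is anecdotal and the cause is unknown, but it concerns laboratory water much like ours. Gentle flow cannot be assumed to protect them. Weakened disks can still yield satisfactory extracts, although they are hard to handle. Bare disks can also vary more and near equilibrium sooner, which would undermine our averages. The procedure will therefore be amended as follows.

1. Every conditioned disk used for the main outcome will be covered with a 0.2 µm polyethersulphone membrane. This inexpensive layer retains almost none of either herbicide and produces no noticeable uptake lag.
2. The fortnight will be divided into two seven-day exposures. Covered samplers remain usable for about two weeks, but both compounds can be halfway to equilibrium in about six days in brisk flow, with uptake close to linear until about day ten.
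3. Each disk will be inspected, dried and eluted. Average concentration will be calculated as C = M/(Rs × t), where M is the collected mass, t is the exposure time and Rs is the sampling rate for covered disks under comparable conditions.
4. The two periods will be averaged for each channel, and the planted mean will be divided by the unplanted mean.

Should faster uptake prove necessary, a durability check will come first. We will condition disks from one lot, expose bare and covered ones together in a channel, and retrieve three of each on days 4, 7 and 14 for inspection, drying and elution. Weakening of bare disks alone will mean covering them or collecting earlier. Weakening of both will mean shorter exposures and a review of conditioning and lot. If neither weakens, bare disks will be acceptable within their linear uptake period. Otherwise, the comparison will use covered disks replaced on day seven.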